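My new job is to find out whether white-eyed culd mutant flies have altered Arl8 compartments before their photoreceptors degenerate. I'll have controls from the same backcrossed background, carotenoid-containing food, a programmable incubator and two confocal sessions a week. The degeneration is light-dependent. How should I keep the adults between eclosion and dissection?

Genetic background would be the usual objection, but the backcrossed controls cover it. My difficulty is that the thing which injures these cells may also be what exposes their defect. If I shelter a faulty pathway from work, it may have no backlog for me to see.

Light probably creates that work through rhodopsin turnover. Dim housing could therefore give me a false negative, while too much exposure would leave me measuring dying cells.

In white-eyed mild crumbs mutants, the solution is 12-hour days at 2,100–2,500 lux with dark nights, which reveals Arl8 changes and spares the retina for ten days. I can't assume that window for culd. At 2,000 lux, even with dark nights, its rhabdomeres can be intact on day four and damaged by day ten.

I'll pilot 500, 1,200 and 2,000 lux on a 12-hour cycle, sampling on days two and four. The dim group stays because some mutants show endolysosomal defects in room light. I'll choose a condition with orderly Arl8 rows in controls and intact mutant rhabdomeres by phalloidin, shortening or dimming exposure if they deteriorate.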